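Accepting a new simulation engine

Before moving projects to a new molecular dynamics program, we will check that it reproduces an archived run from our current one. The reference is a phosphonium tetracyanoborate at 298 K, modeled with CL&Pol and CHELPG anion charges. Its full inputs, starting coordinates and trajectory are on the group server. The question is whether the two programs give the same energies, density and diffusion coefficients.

A trajectory is the product of a force field and the program that integrates it, so testing the program requires holding the force field constant. In this polarizable liquid at 298 K, CHELPG gives anions prone to aggregation and diffusion several times below experiment. Physical predictions call for atomic dipole moment corrected Hirshfeld (ADCH) anion charges, with only cation–anion well depths scaled. Here the target is the archived run, so CHELPG is the right choice.

1. Copy all charges, Drude parameters and Lennard-Jones coefficients exactly. Any substitution would create a difference that could be mistaken for a software fault.
2. Match cutoffs, electrostatics, time step and temperature and pressure controls, since these also influence the output.
3. Compare energies and forces on one identical configuration, which exposes implementation differences without sampling noise.
4. Repeat the run with the same number of ions, and compare average density and diffusion, because individual trajectories naturally diverge.
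5. Accept the engine if it reproduces the reference within numerical and sampling uncertainty, slow diffusion included.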